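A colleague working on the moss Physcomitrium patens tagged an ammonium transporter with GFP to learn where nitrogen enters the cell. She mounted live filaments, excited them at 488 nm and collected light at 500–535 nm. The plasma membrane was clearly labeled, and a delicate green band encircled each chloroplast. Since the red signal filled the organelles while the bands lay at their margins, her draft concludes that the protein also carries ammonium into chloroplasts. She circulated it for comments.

The plasma membrane assignment is reasonable, but nothing yet shows that the bands are GFP. At these wavelengths, chloroplast autofluorescence can appear along the margin as well as inside. A green band around a red body can therefore arise with no tagged protein there. Finer resolution, marker overlap or an intact fusion on a blot would leave this unresolved. The work should proceed in the following order.

First, she should image wild-type filaments with unchanged laser power, gain and display scaling. Any bands there are background. Evidence for the artifact is qualitative and comes from leaf protoplasts, so its strength in moss needs checking directly.

Second, and most importantly, she should record fluorescence lifetimes in the green channel for the bands, the labeled plasma membrane and the chloroplast interiors. GFP generally falls around 2–3 ns and autofluorescence is usually shorter-lived, but her own cells should set the references. If no lifetime system is available, she can unmix spectral images using GFP and wild-type chloroplast spectra.

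Third, she should scan excitation and emission and retake the images where GFP most exceeds background. Excitation at 482 nm with collection at 525–542 nm is a sensible first try, though the optimum may differ on her instrument.

Fourth, she should verify that the plasma membrane remains bright. Bands that disappear while it persists, or that lack its lifetime, should be treated as autofluorescence. That outcome would still allow for amounts of envelope protein too small to detect.

Fifth, if the bands prove to be GFP, she should use markers or immunogold labeling to distinguish the envelope from nearby cytosol and membranes. Envelope proteomics would add little, because plasma and vacuolar membranes can contaminate the fractions.

Meanwhile, the draft should call the bands possible autofluorescence and drop the claim about import into chloroplasts. Even a confirmed location would not demonstrate transport.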